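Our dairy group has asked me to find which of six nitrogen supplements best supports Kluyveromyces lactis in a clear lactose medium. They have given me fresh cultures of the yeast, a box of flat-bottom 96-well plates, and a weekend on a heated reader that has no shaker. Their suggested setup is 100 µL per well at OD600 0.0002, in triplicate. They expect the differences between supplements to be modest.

Modest differences mean I need tight replicates, so I should picture what happens in a well. These cells can't swim. They'll drop to the plastic and bud where they land, and at this dilution I expect islands of growth. The reader sees only part of the bottom, so the placement of those islands could pass for a supplement effect. Equal founder numbers won't protect me. Light slipping between islands should also lower the readings, though I don't know by how much.

I want a continuous layer. I'll begin with log-phase cells around OD600 0.01 on the bench spectrophotometer, and raise the volume to 200 µL, since shallow fills encourage mounds. Those numbers come from limited work on baker's yeast, so first I'll try 0.003, 0.01, 0.03 and 0.1, with four wells apiece, reading every 20 minutes. Tomorrow I'll look underneath and take the lowest density with smooth coverage and matching traces.

This species depends heavily on oxygen, so I'll also confirm the leading supplements in shaken flasks.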